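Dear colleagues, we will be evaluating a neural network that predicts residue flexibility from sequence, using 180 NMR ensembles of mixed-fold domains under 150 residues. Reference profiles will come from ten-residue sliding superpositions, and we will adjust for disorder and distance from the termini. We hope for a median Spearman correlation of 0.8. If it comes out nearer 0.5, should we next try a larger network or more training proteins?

Either change would be judged by a single score taken across several broad classes of residue. Such a score rewards separating the classes as well as ranking within them, and doesn't reveal which was achieved. Even after your adjustments, loops will usually be more variable than helices and strands. A value of 0.5 could therefore be mostly loop recognition, and you might spend months enlarging a secondary structure predictor. It could also contain a real gain that your target would lead you to discard, since simulation from a known structure typically manages only about 0.7.

The next thing to try is a naive competitor that your network must beat. Convert PSIPRED predictions to helix = 1, strand = 2 and coil = 3. Calculate both Spearman correlations for each domain, averaging tied ranks, and put the paired differences through a Wilcoxon signed-rank test. Add secondary structure to your partial correlations too. Replace the 0.8 target by running CABSflex on one model per domain and scoring it identically. Then judge the present network, and any successor, by its median gain over the three-level rule and whether that gain is significant.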